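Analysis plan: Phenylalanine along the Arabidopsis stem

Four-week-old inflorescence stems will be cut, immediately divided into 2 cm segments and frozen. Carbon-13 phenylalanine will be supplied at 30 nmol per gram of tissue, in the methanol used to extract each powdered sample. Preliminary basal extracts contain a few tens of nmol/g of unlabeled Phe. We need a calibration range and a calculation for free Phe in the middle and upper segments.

One calibration range will serve all positions. A much lower range is needed for upper segments when living stems draw labeled Phe through a cut end, because the lignifying base appears to consume much of it on the way. Here the label is added to each powder during extraction. It undergoes no transport and serves as an ordinary internal standard. The analyte is endogenous Phe, which is expected to be roughly uniform along the stem, so the basal values are a suitable guide.

We will prepare unlabeled standards equivalent to 3, 10, 30, 100 and 200 nmol/g, each containing the same internal standard concentration as the samples. We will regress the unlabeled-to-labeled peak area ratio on concentration and calculate each unknown as (ratio − intercept)/slope.

Blanks containing only internal standard will reveal any unlabeled impurity, and a pooled extract will monitor drift. Samples outside the curve will be rerun with an extended range. Results will be reported per gram fresh weight for each segment, with no adjustment for distance from the cut.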